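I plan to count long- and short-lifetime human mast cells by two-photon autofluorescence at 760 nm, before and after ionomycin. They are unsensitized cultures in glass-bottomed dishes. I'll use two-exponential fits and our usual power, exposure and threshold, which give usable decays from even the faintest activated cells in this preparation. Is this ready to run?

A fixed cutoff ahead of a count can bias it, provided that some real class lies below the line. Genome models, for instance, misplace chromosomes when rare but genuine DNA contacts are cut as noise.

Mast cells can supply such a class in living dermis. There, short-lifetime cells are about 2.5 to 2.7 times brighter, so long-lifetime cells are liable to be undercounted unless exposure and threshold are set for them.

But yours are unsensitized cultures, where the order runs the other way and resting, long-lifetime cells are about 1.4 times brighter. Your settings already capture the faintest of the dimmer group, so there is no class left beneath the cutoff. Run it as planned, with the same settings before and after ionomycin.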